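Truncation mapping is meant to reveal which regions a protein needs. Sometimes, however, several cuts into a region all destroy activity, while deleting it entirely restores some. The remnant possibly misfolds or inhibits the rest, even at normal protein abundance. Agreement among partial changes is therefore weak evidence, because all may introduce the same kind of obstacle.

**Exercise**

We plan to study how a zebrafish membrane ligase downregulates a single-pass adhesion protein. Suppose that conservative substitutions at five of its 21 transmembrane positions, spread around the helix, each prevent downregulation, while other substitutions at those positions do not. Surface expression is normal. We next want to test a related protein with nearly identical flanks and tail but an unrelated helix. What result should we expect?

**Solution**

The forecast extrapolates from small changes to a complete one. That works only if altering more can never help, which is untrue when partial alterations cause interference. The five mutants resemble the cuts that leave a remnant, and their scatter and dependence on the introduced residue favour that reading. Predicting resistance could wrongly exclude a real substrate. The relative may well be susceptible, although the precedent is thin and comes from a mammalian receptor.

Resistant point mutants do not demonstrate that the native helix is required, since it may only need to be permissive. Complete deletion would unanchor the protein, so the equivalent test is a featureless helix. Give the original protein 21 valines, retaining its boundary anchors, juxtamembrane regions and cytoplasmic lysines. After confirming comparable surface expression, assay it alongside wild type and a resistant tail truncation. Resistance would support a sequence requirement, while normal downregulation would show that the relative cannot be ruled out merely for lacking the replaced side chains.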